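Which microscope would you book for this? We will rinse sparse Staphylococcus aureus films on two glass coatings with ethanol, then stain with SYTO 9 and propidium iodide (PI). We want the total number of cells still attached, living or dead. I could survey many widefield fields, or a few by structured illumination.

Staining after a harsh treatment raises the question of whether badly injured cells lose their signal, as dying fly cells lose a stress reporter, probably through death itself.

Here, bacteria apparently emptied of nucleic acids can miss out on PI yet keep a green SYTO 9 outline, which widefield shows as a live-looking dot. The evidence across labs is mixed, so a survival study would need to check those green cells at higher resolution.

However, this only moves a cell from one colour to the other, and you are adding the colours together. An outlined cell is still attached and still counted.

Book the widefield, since covering more area will give you the better estimate. Count each cell once, whichever channel shows it, and compare cells per unit area.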